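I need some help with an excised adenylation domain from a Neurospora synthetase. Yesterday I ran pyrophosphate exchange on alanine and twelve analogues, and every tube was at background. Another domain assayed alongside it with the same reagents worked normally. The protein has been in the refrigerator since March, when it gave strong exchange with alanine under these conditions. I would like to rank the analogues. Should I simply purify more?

Counts appear in this assay when an enzyme makes an aminoacyl adenylate and then runs backwards, incorporating labelled pyrophosphate into ATP. A working domain can therefore be silent if its reaction is effectively irreversible, and one that has never shown exchange deserves a hydroxylamine trapping screen. Yours exchanged with alanine in March under the same conditions. Its reaction is demonstrably reversible, and deterioration in storage is the likely explanation.

So yes, purify a fresh batch of the same construct and stay with exchange. Use 5 µM enzyme, 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate, 2 mM MgCl₂, 1 mM TCEP and 50 mM Tris at pH 8. After two hours at 25 °C, count the charcoal-bound label.

Check alanine against a no-amino-acid tube first. Once that signal returns, run the analogues and report each net signal as a percentage of the largest, measuring initial rates for near ties. Freeze the remaining protein in small aliquots and check that one survives thawing.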